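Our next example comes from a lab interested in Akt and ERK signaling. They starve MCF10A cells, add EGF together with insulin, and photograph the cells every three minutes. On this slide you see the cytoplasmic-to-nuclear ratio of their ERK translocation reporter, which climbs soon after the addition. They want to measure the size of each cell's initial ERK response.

You may remember that a FOXO1-based Akt reporter under these conditions shows an early rise even with Akt inhibited, and must be scored after about an hour. But look at which sensor we have. The ERK reporter is specific during the early response as well, so we can use the ordinary calculation. Take each cell's first-hour peak and subtract its prestimulation median. As usual, check for saturation and confirm that a MEK inhibitor suppresses the rise. Waiting would only lose the response they asked about.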